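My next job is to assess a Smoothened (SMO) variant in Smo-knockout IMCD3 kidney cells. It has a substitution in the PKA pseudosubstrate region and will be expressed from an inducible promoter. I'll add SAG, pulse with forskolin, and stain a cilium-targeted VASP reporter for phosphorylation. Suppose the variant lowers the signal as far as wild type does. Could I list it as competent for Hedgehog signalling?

I'd be certifying a whole pathway from one local measurement partway along it. Passing such a test shows only that the protein can do what that test demands. It might still lack something the final response needs, or have a partial defect that the test cannot resolve.

My local measurement is ciliary phospho-VASP, and the response I'd be vouching for is target gene transcription. Any error would therefore be flattering: an inactive variant would go on the list as normal.

There is a precedent in NIH/3T3 fibroblasts, where SMO W622A/R632A/R633A (WRR) can suppress the reporter without inducing Gli1. Its cause is unknown, and results from other labs are mixed. For kidney cells and my variant, it is only a suspicion, but enough to limit my conclusion to "suppresses the ciliary reporter".

To go further, I'll measure Gli1 mRNA in parallel, first confirming that wild-type SMO gives a usable induction in these cells. I'll include knockout cells, WRR and A635S. That last mutation is meant to make the pseudosubstrate phosphorylatable, and it weakens suppression in fibroblasts, so I'll see whether it does here. I'll also match ciliary SMO levels, since excess protein could hide a partial defect. The variant gets two columns in my table, and only the Gli1 column can support a claim about transcription.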